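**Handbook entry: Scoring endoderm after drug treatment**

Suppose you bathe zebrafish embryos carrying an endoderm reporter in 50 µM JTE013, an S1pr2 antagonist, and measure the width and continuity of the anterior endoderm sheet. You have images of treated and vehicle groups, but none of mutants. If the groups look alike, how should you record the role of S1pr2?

The customary entry would be "S1pr2 not required," which assumes that the drug blocked it. In zebrafish overexpression rescue, 50 µM JTE013 can fail against S1pr2. The evidence is limited and the cause unknown, but your negative result cannot clear the receptor.

1. Obtain verified s1pr2 knockouts, because they test the receptor independently of the drug.
2. Give knockouts and controls vehicle or 1, 10, 50 or 100 µM JTE013, because activity and selectivity depend on concentration.
3. If only the knockout alters the sheet, try fresh stock or injection to address decay or poor delivery. Then change compounds.
4. If the drug reproduces the knockout without adding anything, adopt the lowest effective dose to limit other actions.
5. If the drug adds defects, recheck editing and suspect other targets. In that case, or if neither intervention does anything, test whether it rescues embryos overexpressing individual S1P receptors, since that reveals which ones it can oppose.

Until the knockout is scored, record "no effect of JTE013; S1pr2 unresolved."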